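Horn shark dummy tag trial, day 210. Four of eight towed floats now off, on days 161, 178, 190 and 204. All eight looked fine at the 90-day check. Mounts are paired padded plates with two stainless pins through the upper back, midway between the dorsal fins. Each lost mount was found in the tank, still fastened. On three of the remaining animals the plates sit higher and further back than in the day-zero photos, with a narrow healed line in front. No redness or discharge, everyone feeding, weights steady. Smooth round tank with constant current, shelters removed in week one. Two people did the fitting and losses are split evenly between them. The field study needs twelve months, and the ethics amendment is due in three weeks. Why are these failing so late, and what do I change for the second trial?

The pins are most likely migrating out. Between the dorsal fins they hold only muscle, and steady drag makes tissue yield behind them and heal in front, which explains the shifted plates, healed lines and mounts lost still fastened. It is slow enough to miss at 90 days, and I'd expect those three to shed next.

For the second trial, I would make these changes:

1. Move the plates forward so the front pin passes through the cartilage at the base of the first dorsal spine, which resists migration better than muscle. The rear pin goes through muscle beneath the fin. This is a spurdog placement, unproven in horn sharks, so check on a carcass first that you can hit cartilage while clearing the hard spine and vertebral column.
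2. Reduce the load with the smallest, least buoyant float that works, since any soft tissue anchor can migrate under constant pull.
3. Compare the new mount carrying a towed float against a close-fitting, untowed package, ideally with eight animals each. Leave room for growth under the plates.
4. Photograph monthly with a scale, measuring pin position against the fin spine, and set a displacement threshold for removal.
5. Run for at least twelve months, with shelters restored, because wild horn sharks wedge into crevices.

Before submitting, measure displacement on all four remaining animals and ask your vet about imaging the tracks and removing the shifted mounts. Check whether your current exceeds field conditions, as that would accelerate migration. Include implanted acoustic or archival tags in the amendment as a fallback, although they need receivers or recaptures.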